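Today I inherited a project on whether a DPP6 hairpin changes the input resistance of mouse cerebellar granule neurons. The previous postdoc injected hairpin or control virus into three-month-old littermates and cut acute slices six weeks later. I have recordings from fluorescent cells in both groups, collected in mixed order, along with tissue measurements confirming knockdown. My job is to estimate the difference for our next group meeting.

Most people would start by comparing knockdown cells with the littermate controls, and that is right here. The comparison can mislead in granule cultures at 8–10 days, where the neurons are still maturing and much of the DPP6 effect has yet to appear. For those, I would wait until days 14–18 and confirm stable controls. My cells came from adult mice and had matured before the virus went in, so there is no development to wait for. I will calculate R = ΔV/ΔI near rest, average by mouse and compare the groups.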